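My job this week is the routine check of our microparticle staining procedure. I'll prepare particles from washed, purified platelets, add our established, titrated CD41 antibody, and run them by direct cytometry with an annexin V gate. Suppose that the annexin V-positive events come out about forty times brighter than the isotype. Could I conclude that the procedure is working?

I'd be measuring one probe against a different one, which gives me pause, since unequal sticking can imitate recognition. That is how CD3 or CD19 can seem to be on microparticles that lack them. To establish an uncertain antigen, I'd need the same antibody on identically prepared particles from cells without it.

But a false claim of presence requires that the antigen might be absent. These particles come from platelets, and CD41 on platelet microparticles is so well established that it is the standard positive control. Genuine platelet markers can give roughly 10 to 70 times isotype in this gate. That range isn't a cutoff, and my confidence rests on the known antigen.

Fortyfold would be a known positive behaving as expected. I'll run the usual tubes and, given that result, record a pass.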